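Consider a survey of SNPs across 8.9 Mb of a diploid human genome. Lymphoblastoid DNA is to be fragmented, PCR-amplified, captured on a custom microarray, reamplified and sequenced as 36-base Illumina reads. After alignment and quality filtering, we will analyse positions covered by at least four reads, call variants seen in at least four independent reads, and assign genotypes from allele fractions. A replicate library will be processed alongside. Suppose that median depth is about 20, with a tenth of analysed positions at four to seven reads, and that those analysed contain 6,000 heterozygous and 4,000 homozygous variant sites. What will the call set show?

Each read at a heterozygous site samples one of two alleles, so even unbiased capture gives the variant only half the time. Requiring four variant reads means that detection succeeds about 6% of the time at depth four, 19% at five, 34% at six and 50% at seven. A homozygous variant can pass at all these depths.

About 600 heterozygous sites lie in this range. If depths are spread evenly, roughly 440 will be missed, and a few dozen of those detected may be called homozygous. Losses continue above it, at 36% for depth eight and 17% for depth ten, plausibly adding another 150 to 200.

The call set will therefore contain nearly all 4,000 homozygous variants but only roughly 5,400 heterozygous ones, understating heterozygosity by about a tenth. Capture bias towards the reference allele would worsen this. The replicate will tend to be shallow in the same places, so agreement can conceal shared misses. Restrict heterozygosity estimates to positions with at least about 15 reads, and mark shallow genotypes as uncertain.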